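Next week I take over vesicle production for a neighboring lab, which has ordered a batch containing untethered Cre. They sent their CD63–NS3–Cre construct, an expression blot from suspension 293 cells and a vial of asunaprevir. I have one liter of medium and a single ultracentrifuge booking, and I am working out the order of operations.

The share of cargo cut from its anchor is effectively fixed once vesicles are isolated. If I produce them under asunaprevir, Cre will stay almost wholly attached, even after washing and 72 hours of warming. I will therefore culture without the drug, since NS3 appears slow enough to allow loading as well as release. I will harvest at 48 hours, purify cold and skip warming. The evidence is only representative blots, so I will check free/(free + fusion) and free Cre per particle against a small inhibited control.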